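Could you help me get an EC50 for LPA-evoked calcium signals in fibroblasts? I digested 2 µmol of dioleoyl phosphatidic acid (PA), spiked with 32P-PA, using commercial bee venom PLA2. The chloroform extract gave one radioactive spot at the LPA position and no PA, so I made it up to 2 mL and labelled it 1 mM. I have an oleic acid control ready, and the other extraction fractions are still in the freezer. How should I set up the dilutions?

A 32P scan shows only molecules that still carry their phosphate. Commercial bee venom PLA2 can convert some LPA to monoolein, probably through a contaminating phosphatase. The label enters the water while monoolein stays unseen in the chloroform, so your stock may be both impure and below 1 mM.

Establish the concentration first, because overstating it inflates the EC50 by the same factor.

1. Isolate the LPA by preparative TLC. Measure it by phosphate assay, or divide its counts by the PA's decay-corrected specific activity.
2. Run crude and purified samples in hexane/diethyl ether/acetic acid (60:40:1) beside monoolein, diolein and oleic acid. Stain with primuline to see what was present and whether you removed it.
3. Re-extract the saved aqueous phase with butanol to remove LPA. The remaining phosphate counts, minus those of a matched no-enzyme control, divided by input counts, give the fraction dephosphorylated. No typical value is established.

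Then prepare half-log dilutions from the measured, purified stock. Your oleic acid control would not account for any effect of monoolein.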